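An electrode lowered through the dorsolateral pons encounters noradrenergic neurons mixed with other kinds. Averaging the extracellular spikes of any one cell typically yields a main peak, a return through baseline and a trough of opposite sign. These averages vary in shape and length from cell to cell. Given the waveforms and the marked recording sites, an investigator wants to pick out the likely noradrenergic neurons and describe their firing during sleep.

Begin with identically filtered spikes, peak upward. Let D2 be the time from onset to the zero crossing after the peak, and D3 the time from that same onset to the trough.

Ordinary spikes approximate one template stretched by a factor s. If the template crosses zero at time a and reaches its trough at time b, then D2 = sa and D3 = sb. Every duration grows with s, so a sufficiently slow ordinary spike passes a width cutoff.

A noradrenergic-type spike has a similar first phase but an extra trough delay d, giving D3 = sb + d. This delay need not produce a notch, and variation in s can hide it. Dividing exposes it:

D3/D2 = b/a + d/(sa).

For ordinary spikes, d is zero and s cancels, leaving about 1.5. Delayed troughs give larger values, so take cells above about 1.7 as candidates.

The algebra does not fix that threshold, whose empirical support is thin. Place it at the gap in your own ratios, if there is one. Nor does shape prove transmitter identity: require a site among tyrosine hydroxylase-positive neurons, and still call the cell putative.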